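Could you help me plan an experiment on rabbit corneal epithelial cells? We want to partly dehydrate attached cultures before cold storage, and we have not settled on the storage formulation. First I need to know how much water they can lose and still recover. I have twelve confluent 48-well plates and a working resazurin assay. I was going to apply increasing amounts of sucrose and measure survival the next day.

Run an NaCl series alongside your sucrose, matched in osmolality, and accept only a limit that both support. Apparent tolerance can depend on what draws the water out. In endothelial monolayers, sucrose can be harsher than salt at the same nominal osmolality, so a sugar curve need not reflect water loss alone. Findings differ among labs and may not extend to corneal epithelium, which your paired series will check.

Start from a single batch of isotonic HEPES saline with calcium and magnesium, and prepare eight evenly spaced levels of each solute from 500 to 4000 mOsm/kg. The added osmolality in Osm/kg is roughly m(1 + 0.095m) for sucrose, with m in moles per kilogram of water. For NaCl it rises from 1.85m to 2.0m across the range. Your 1000 mOsm/kg pair therefore needs about 225 g sucrose or 22 g NaCl per kilogram of water. Check the solutions on an osmometer.

Record each well's resazurin signal, then treat for 15 minutes with both solutes represented on every plate. Return the cells to isotonic buffer and repeat the assay after 24 hours in culture. Yield is the after-to-before ratio divided by the same ratio for isotonic wells given identical washes.

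For each solute, fit the constants A, B and C in Y = A + (1 − A)/(1 + (ΔM/B)^C), with ΔM as the excess over isotonic osmolality. Overlapping curves point to dehydration as the cause of injury. If they separate, measure the solutions again and examine the wells for bare patches.

Stay below the level where the first curve starts to drop appreciably. Isotonic osmolality divided by your chosen level gives the fraction of osmotically active volume the cells must retain. Finally, try that limit in the complete storage procedure once you have a formulation.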